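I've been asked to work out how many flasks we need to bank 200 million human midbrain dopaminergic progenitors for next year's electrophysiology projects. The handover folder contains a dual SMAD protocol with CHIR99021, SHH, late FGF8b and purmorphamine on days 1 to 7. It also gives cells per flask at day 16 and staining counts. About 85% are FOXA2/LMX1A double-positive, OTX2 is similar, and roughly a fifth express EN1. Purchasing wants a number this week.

My flask count is 200 million divided by usable cells per flask, so I need to define usable. Taking 85% would overstate the yield at least fourfold if the cells must also express EN1. FOXA2, LMX1A and OTX2 appear broadly before midbrain identity is finished.

Before quadrupling the order, I should question that day 7 stop. Continued purmorphamine can lift EN1 substantially while leaving the other percentages where they are. The evidence is limited, so I'll pilot it on our line.

Across three differentiations, I'll give 2 µM from day 1 to either day 7 or day 16, change nothing else, and stain everything on day 16. The production schedule will be whichever repeatedly gives more EN1/LMX1A double-positive cells per total nuclei with FOXA2 and OTX2 maintained. I'll also want OTX2 co-expression, low GBX2 and KROX20, and matured TH neurons that retain EN1 and FOXA2. If EN1 stays poor, I'll revisit CHIR and FGF8.

Purchasing gets the pilot order now. The final number will use the measured double-positive yield.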